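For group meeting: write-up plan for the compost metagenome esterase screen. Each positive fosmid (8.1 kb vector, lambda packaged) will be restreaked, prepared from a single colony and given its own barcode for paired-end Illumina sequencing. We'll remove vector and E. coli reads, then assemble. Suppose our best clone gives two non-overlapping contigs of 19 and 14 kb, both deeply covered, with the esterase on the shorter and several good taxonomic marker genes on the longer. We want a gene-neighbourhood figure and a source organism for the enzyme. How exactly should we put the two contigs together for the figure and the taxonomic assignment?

My first instinct is that these are two pieces of one insert. Together they make 33 kb, or about 41 kb with vector, which suits lambda packaging at roughly 38 to 52 kb. Two independent fosmids seem unlikely, since the colony was restreaked and either contig plus vector, at 27 or 22 kb, would be too small to package. Deep coverage of both also argues against stray barcode contamination.

But the markers only identify the esterase's source if both contigs were neighbours in one genome, and so far I have only placed them in one clone. Why did a deeply sequenced insert break in two? A repeat could do it, as could a conserved stretch discarded with the E. coli reads. Two unrelated fragments ligated directly together would usually assemble straight through the join.

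What if the missing piece is another copy of the vector? Two inserts and two vectors come to 49.2 kb, which also fits the phage head. The internal cos site could be passed over because it arrives before the head is sufficiently full. Such a molecule could carry DNA from two unrelated organisms, and removing vector reads would leave exactly two clean contigs while erasing the explanation. I can't say that this is likelier than an ordinary gap, but it is plausible enough that I wouldn't assume a join.

The unfiltered reads should distinguish these cases. One insert predicts two vector junctions and similar vector and insert depth. Two separate inserts predict vector at all four contig ends and roughly double vector depth.

So I would leave the contigs unjoined and check those junctions first. If only two ends meet vector, I would bridge the others by PCR and sequencing before drawing one locus and using the markers. Otherwise, I would draw the 14 kb neighbourhood alone and classify it from its own genes, accepting a coarse or unassigned source.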